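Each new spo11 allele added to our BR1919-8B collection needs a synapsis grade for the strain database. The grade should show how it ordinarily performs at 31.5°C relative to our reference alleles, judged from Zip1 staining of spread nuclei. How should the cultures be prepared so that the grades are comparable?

Grade alleles in NDT80 diploids, without arrest.

1. Keep NDT80 intact. Arrest for 48 hours at 18°C gives some rarely synapsing hypomorphs synaptonemal complex in nearly all prophase nuclei. Others barely respond in practice, which can skew grades. Don't assume that warmer arrest is safe.
2. Harvest every strain after 15 hours at 31.5°C, because synapsis peaks around then.
3. Score Zip1 in at least 100 Red1-positive nuclei, since Red1 roughly matches stages.
4. Enter these scores as the grade. Their ranking accuracy is untested against arrest, but they describe an unextended prophase, so use them.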